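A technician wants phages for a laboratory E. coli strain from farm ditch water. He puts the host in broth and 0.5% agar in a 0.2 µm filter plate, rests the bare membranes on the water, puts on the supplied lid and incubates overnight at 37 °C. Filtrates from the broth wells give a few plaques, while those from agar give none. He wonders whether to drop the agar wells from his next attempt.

**1. Has he shown that agar is unsuitable?**

He has not. Beneath a loose lid, wells can lose liquid that the reservoir fails to restore. This can weaken broth yields and eliminate recovery from agar. He should retain both formats, since some phages do much better in agar that stays wet.

**2. What should he change, and will it hinder enrichment?**

He should stick adhesive PCR film firmly to all the rims, sparing the membranes and leaving no air holes. The plate then rests on the sample in a covered tray wrapped with Parafilm. Phages need no upward flow to enter, and limited air still allows amplification. Breathable film would leave evaporation and drainage possible.

**3. How can he confirm that the change works?**

Covers have not been widely compared across hosts, so he should run a reservoir containing a known coliphage at 10^6 PFU/mL. Recovery equals well titre divided by reservoir titre. About one in host-free wells indicates entry, and much more than one with host indicates multiplication. Any fall in well volume means that the seal needs attention before he trusts a negative.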